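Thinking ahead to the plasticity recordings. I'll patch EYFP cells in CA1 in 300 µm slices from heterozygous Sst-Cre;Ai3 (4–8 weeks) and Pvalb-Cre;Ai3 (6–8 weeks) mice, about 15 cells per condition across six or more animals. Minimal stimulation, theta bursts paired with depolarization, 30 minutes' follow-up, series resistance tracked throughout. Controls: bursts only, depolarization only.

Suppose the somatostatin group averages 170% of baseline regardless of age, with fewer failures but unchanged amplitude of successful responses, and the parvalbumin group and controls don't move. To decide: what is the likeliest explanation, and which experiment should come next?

Mean response equals success probability multiplied by success amplitude, so this result implies about 1.7 times as many successes, for example a rise from 40% to 68%.

Failure analysis originated at the neuromuscular junction and assumes reliable axon stimulation and receptors that detect every release. In slices, drifting excitability could reduce failures, but it should also affect the controls. Unsilencing of synapses can mimic increased release in immature pyramidal cells, but it is less likely in interneurons at these ages, and added sites should enlarge successes somewhat through coincident release.

Fluorescence is also an imperfect guide to identity, since Sst-Cre labels some fast-spiking cells and some oriens somatostatin cells express parvalbumin. A minority of misassigned cells would blur the contrast, however, and could not plausibly create it. Potentiation across the somatostatin age range likewise disposes of the age mismatch.

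The likeliest explanation is Hebbian LTP at excitatory synapses onto somatostatin interneurons, induced postsynaptically and expressed as increased release probability. Parvalbumin cells do not respond to this protocol, though they may to others. Because oriens somatostatin cells are rich in mGluR1a, the next experiment should repeat the pairing in the antagonist LY367385, at roughly 50–100 µM, against interleaved vehicle recordings. Both the potentiation and the fall in failures should be blocked.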